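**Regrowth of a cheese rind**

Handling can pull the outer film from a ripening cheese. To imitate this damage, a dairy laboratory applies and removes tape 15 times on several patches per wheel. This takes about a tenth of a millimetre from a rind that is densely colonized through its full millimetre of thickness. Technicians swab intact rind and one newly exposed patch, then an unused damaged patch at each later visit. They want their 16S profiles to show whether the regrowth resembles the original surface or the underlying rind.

The newly exposed patch is the natural reference for the underlying rind, and here it is the correct one.

Such a reference becomes unreliable when an injury passes through the whole inhabited zone. On human upper buttock, for example, about 15 strips can leave bacterial DNA undetectable. A wound swab then reflects mainly contaminants and makes later samples seem falsely distant, so the deep baseline comes from a separate patch stripped about 10 times. Results on that limit differ among laboratories, and readers should check their own material against blank swabs by qPCR.

In this cheese, roughly nine tenths of the colonized thickness remains. The tape has uncovered the very community that the technicians want to describe, and an additional, shallower reference is unnecessary.

The analysis therefore proceeds normally. Calculate the weighted UniFrac distance from each later sample to the intact and newly exposed samples from the same wheel. Plot both distances against time. The smaller distance identifies which starting community the regrowth more closely resembles.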